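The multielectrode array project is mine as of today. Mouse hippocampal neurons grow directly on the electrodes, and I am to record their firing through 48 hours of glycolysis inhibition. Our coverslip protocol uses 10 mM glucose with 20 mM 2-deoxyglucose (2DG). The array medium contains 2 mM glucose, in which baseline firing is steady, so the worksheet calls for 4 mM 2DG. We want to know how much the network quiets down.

I could end up recording cell death as reduced firing. Matching the 1:2 ratio does not match survival: glucose that sustains neurons alone can become inadequate with a competitor present, so 2/4 mM may kill where 10/20 does not. I will compare 10/20, 5/10 and 2/4 at the arrays' density and volume, each against the same glucose plus mannitol, counting propidium iodide-positive nuclei over Hoechst-positive nuclei at 48 hours and beyond. I will record in a mixture that adds no death and still lowers NADH/NAD+, even if that means raising the medium's glucose.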